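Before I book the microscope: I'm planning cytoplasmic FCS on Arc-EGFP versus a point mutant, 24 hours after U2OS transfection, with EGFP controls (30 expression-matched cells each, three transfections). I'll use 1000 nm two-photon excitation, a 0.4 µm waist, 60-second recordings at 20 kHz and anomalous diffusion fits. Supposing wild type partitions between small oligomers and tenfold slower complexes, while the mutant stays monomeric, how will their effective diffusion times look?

FCS measures how long molecules stay in the focus, and with two-photon excitation that time is the waist squared divided by 8D. With your 0.4 µm waist, cytoplasmic EGFP at roughly 20–25 µm²/s takes about 1 ms. Monomeric Arc-EGFP, at around 72 kDa, should take roughly 1.5–2 ms. Small oligomers might take 2–3 ms, putting your slower complexes at 20–30 ms. Sampling every 50 µs for 60 seconds covers all of these comfortably.

An anomalous fit will merge the two wild-type populations into one broadened decay, with an intermediate diffusion time and a lower exponent. Could that choice of model distort the comparison? The fitted time sits near where the correlation falls to half its amplitude, and both wild-type components are slower than the monomer, so any mixture of them gets there later. Another model would change the numbers without reversing the order. Each species also contributes as its number times its brightness squared, so complexes carrying several labels will widen the gap.

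Wild type should therefore have a clearly longer effective diffusion time, roughly 5–15 ms if both populations contribute substantially, against about 1.5–2 ms for the mutant and 1 ms for EGFP. Expect more scatter among wild-type cells as the slow fraction varies. Thirty expression-matched cells each over three transfections should readily resolve a difference that large, so go ahead and book it.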